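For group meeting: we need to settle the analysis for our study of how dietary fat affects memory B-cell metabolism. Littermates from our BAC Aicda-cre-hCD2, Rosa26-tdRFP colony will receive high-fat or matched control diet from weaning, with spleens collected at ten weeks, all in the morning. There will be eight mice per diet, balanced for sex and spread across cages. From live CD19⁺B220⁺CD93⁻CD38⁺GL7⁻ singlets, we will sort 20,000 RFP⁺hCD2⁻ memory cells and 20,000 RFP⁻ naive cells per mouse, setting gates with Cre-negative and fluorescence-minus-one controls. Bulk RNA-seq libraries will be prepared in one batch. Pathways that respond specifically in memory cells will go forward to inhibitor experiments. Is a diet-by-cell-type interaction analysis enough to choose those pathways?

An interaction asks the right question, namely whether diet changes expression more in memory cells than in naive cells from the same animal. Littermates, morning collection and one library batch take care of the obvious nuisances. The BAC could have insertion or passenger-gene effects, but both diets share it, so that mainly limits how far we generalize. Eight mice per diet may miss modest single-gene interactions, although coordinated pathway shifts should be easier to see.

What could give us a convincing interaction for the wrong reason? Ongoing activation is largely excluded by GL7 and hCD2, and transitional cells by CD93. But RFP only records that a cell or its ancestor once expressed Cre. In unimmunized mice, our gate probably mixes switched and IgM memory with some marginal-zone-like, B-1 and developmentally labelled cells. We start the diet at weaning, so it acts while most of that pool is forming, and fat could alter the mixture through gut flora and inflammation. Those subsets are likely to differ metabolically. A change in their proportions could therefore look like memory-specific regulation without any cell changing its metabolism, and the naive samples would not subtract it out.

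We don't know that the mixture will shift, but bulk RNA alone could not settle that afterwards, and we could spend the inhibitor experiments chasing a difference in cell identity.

Even if the mixture holds steady, how much of it is memory at all? Ten-week unimmunized mice should have few memory cells and a great many naive ones. If memory were 1% of B cells and just 3% of developing cells triggered Cre, about three quarters of our gate could be naive. Those cells would lose CD93 and keep RFP, and Cre-negative controls would never expose them. Those figures are only illustrative, and early labelling need not be the same from one laboratory to the next, so we must measure ours.

In a few spare ten-week mice, we will compare the RFP⁺ fraction of transitional cells with that of our mature gate. Similar fractions would suggest that development explains most of the label. For sequencing, we will treat RFP⁺hCD2⁻ as a parent gate and sort IgM⁻IgD⁻ cells within it, pooling mice if yields demand it. The interaction, allowing for sex and cage, can then choose pathways, with our conclusions limited to switched memory.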